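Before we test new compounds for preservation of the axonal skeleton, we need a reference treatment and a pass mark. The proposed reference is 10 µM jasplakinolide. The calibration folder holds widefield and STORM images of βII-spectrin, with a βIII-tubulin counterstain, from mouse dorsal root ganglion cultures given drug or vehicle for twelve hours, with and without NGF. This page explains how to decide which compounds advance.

1. Define full protection using NGF-fed vehicle cultures. Jasplakinolide at 10 µM keeps most regions periodic but strips spectrin from others, so matching its periodicity does not demonstrate an intact skeleton.

2. Select single distal axons without viewing spectrin, to avoid discarding gaps. Verify the zone in healthy cultures, since sparse evidence points to weak proximal periodicity.

3. Set an order criterion. Autocorrelate 1,900 nm STORM segments binned at 10 nm, average per axon, and subtract the trough near 95 nm from the peak near 190 nm. Record whether including empty segments matters. This criterion catches withdrawal damage, which disorders spectrin without removing it.

4. Set a separate coverage criterion from widefield images, using spectrin-positive tubulin centerline length divided by total centerline length. Use one background-derived threshold throughout. This criterion catches patchy loss.

5. Advance compounds that improve order while keeping coverage within the healthy range. Flag those passing only on order as partial protectors.

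6. Run every candidate with NGF too. The gaps are documented for one dose and culture system, so other compounds may behave differently.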